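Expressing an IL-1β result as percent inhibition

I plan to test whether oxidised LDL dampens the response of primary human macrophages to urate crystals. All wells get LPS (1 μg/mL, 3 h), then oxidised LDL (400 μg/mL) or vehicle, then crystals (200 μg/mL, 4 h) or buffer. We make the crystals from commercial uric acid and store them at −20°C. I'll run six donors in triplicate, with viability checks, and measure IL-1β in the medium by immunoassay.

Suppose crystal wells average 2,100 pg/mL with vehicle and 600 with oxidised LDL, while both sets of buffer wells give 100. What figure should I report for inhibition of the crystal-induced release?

I first need to know whether the drop in signal means a drop in released cytokine. The immunoassay responds to antibody binding, so oxidised LDL at 400 μg/mL could conceivably mask IL-1β or disturb detection. If there were no real inhibition, it would have to hide about three quarters of the signal. I would then expect the buffer wells to fall from 100 towards 25 pg/mL, yet they are unchanged. Provided 100 is within the assay's quantifiable range, that argues against masking, and such a large effect is unlikely in a washed sandwich assay anyway. Spiking IL-1β into the two media would confirm it.

Could cell death mislead me? Dying cells can leak pro-IL-1β, which some assays partly detect, while cells lost before stimulation cannot respond. But toxicity would have to disable most of the responding cells to explain this fall, and the viability checks should reveal that. The matching buffer wells also give no sign that oxidised LDL causes appreciable leakage or release by itself.

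I also wonder about the crystals, because lipoproteins adsorb to urate and can make it less stimulatory. That could contribute substantially at this dose. However, it would still be a real reduction in crystal-induced release, so it affects my explanation without changing the number. I would need to wash out the oxidised LDL before adding crystals to argue for an effect on the macrophages themselves.

So I subtract each condition's own buffer value. Crystal-induced release is 2,000 pg/mL with vehicle and 500 pg/mL with oxidised LDL, and I would report 75% inhibition, from 100 × (1 − 500/2,000). The uncorrected figure of 71% includes release that the crystals did not cause. For the final result, I would calculate this within each donor and give the mean and confidence interval across the six.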